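In high-resolution tandem mass spectra of terrestrial dissolved organic matter, some precursors assigned using only C, H, N, O and S match losses that contain P, Cl or F. CHOS assignments are especially affected. The evidence for this is slim, and how often it happens isn't established. The usual approach accepts only losses that fit the assigned formula, so it discards the very matches that could challenge that formula.

The cause is unsettled. One possible explanation is that ions containing P, Cl or F lie unresolved beneath the peak. Another is coincidence, since comparing many co-isolated ions with thousands of losses allows chance matches, although matching overall isn't random. The peak could also be a single misassigned ion. A contradictory match is therefore a reason to check the formula, and does not prove that another element is present.

Audit formulas before filtering:

1. Recalibrate on predictable losses such as CO₂ and H₂O, and keep peaks that lack formulas.
2. Subtract each measured product m/z from each precursor m/z in the isolation window. Match these differences against a broad list that includes P, Cl and F losses. Thousands of losses from reference spectra of the same polarity, with a tolerance of ±0.0002 Da, make a workable setup.
3. Compare the matched elements with each formula, starting with abundant, well-fragmented precursors. Expect most matches to agree, with sulfur-containing losses dominating for CHOS precursors and nitrogen-containing losses for CHNO. These shares vary widely between precursors, so a low share alone doesn't show that a formula is wrong.
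4. Check that barely fragmenting precursors give few or no matches. That argues against wholesale chance matching, but doesn't validate any single match.

Where contradictions recur, the first things to try are reassigning with P, Cl and F allowed and remeasuring at higher resolution. For chlorine, also look for the ³⁷Cl isotopologue, at a resolution that separates it from ³⁴S. A ³⁴S peak supports sulfur but doesn't exclude other ions.

Weak precursors tend to give fewer matches, so the audit says little about them or about unfragmented ones. The contradictory matches occur with direct infusion, negative electrospray and collision-induced dissociation on an Orbitrap. Whether they occur in other mixtures, in positive mode or at the higher resolution of FT-ICR isn't established, so check there too.

If matches agree, keep the formula without claiming that the peak is pure. If they are few, treat the audit as inconclusive. If contradictions recur, mark the formula as uncertain, and get independent confirmation before reporting a new element.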